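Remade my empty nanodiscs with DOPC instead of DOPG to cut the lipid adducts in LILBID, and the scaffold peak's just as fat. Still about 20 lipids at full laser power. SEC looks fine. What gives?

You changed the headgroup but kept the oleoyl chains, and with those chains PC, PG and PS all leave about the same number of lipids on the scaffold in LILBID. That may be because the scaffold mainly grips the tails, though the mechanism isn't settled. SEC only tells you that the discs assembled properly, and says little about how they come apart.

I'd remake them with DMPG, but do the two quick checks below first.

1. Lipid retention is the likeliest cause. Twenty DOPC molecules add about 16 kDa, and the spread in that number makes the peak fat. Short saturated PG is shed more readily, whereas PC stays on even with short chains, so DMPC is unlikely to help much. If you're using a large scaffold, a smaller one should trim a few more lipids. Start at about 80 DMPG per MSP1D1, or 110 to 120 per MSP1E3D1, with cholate at twice the lipid concentration. Incubate for an hour at about 25 °C, remove the detergent with beads, and take the centre of the SEC peak.

2. The droplets may be getting less energy than the setting suggests. Run a soluble standard or a disc sample that previously worked. If that has deteriorated too, check the actual pulse energy, focus and droplet timing. It's also worth scanning the extraction delay, since different parts of the plume can give differently stripped ions.

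3. Residual salt could be adding width, although it is unlikely to account for 16 kDa. Put an aliquot through two desalting columns into about 50 mM ammonium acetate. A sharper ladder with roughly 786 Da spacing for singly charged ions means salt was blurring real lipid adducts.

Compare the new discs with the DOPC batch on the same day at matched concentration and settings. Expect roughly half the lipids to remain even with DMPG, though the gain may differ on your instrument. If your eventual protein needs oleoyl chains, try a DMPG-rich blend with DOPG and check both activity and peak width. If you only need an accurate scaffold mass, run lipid-free scaffold or use denaturing LC-MS.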